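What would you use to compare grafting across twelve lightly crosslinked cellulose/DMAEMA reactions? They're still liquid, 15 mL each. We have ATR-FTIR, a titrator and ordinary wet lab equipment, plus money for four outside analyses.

I'd titrate the amine content of all twelve, cross-check by ATR-FTIR, and spend the outside budget on CHN analysis. These all measure total PDMAEMA, however, and crosslinked microgel can account for most of it even in a pourable mixture. Separate it before adding water, because it won't wash out once the cellulose regenerates around it.

Stop them all the same way, with air and a little inhibitor. Assuming the cellulose is dissolved in DMAc/LiCl, dilute 5 mL of each fivefold with that solvent and centrifuge at about 1,450 g for 10 minutes in compatible tubes. Filter the supernatants through a 10 to 16 µm sinter. Try your haziest sample first, especially with another solvent, where separation may differ. A washed pellet rich in ester with no cellulose band at 897 cm⁻¹ indicates separate microgel. If it contains cellulose, the soluble fraction may be unrepresentative. Precipitate the filtrates in water, wash, extract with methanol and dry to constant mass. Weigh both fractions, though low-monomer reactions may give no pellet, and keep the remaining liquid in reserve.

If haze persists, dilute further and try 10,000 g for 30 minutes. Fine microgel can still escape, so also make a control by polymerising without cellulose, quenching, then adding cellulose solution and working up identically. Whatever polymer it retains shows how much apparent grafting simple trapping can produce.

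For titration, convert the precipitated solids to the free base with a brief wash at about pH 10, rinse well and dry. Stir 50 mg overnight in 25 mL of 0.02 M HCl containing 0.1 M NaCl, then titrate slowly with 0.02 M NaOH, in duplicate and with a cellulose blank. The interval between the two endpoints gives the amine content, with each millimole equal to 157 mg of DMAEMA.

For ATR, compare the ester band near 1725 cm⁻¹ with the 897 cm⁻¹ band at three spots per sample. If that is too weak, use the cellulose envelope near 1030 cm⁻¹, though PDMAEMA overlaps that region. Use either ratio for ranking only.

Send your lowest, middle and highest samples plus the control for CHN, allowing for any nitrogen in the crosslinker. If the titration endpoints are poor, use those results to calibrate the ATR instead. Report the values as retained PDMAEMA per gram of cellulose, list microgel mass separately, and claim grafting only where the values clearly exceed the control.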